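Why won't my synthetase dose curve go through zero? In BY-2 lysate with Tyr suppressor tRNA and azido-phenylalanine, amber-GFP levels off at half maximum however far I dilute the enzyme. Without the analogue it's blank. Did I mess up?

Probably not. In BY-2 lysate, azido-phenylalanine and the E. coli Tyr suppressor tRNA can give suppression without added synthetase, probably because host enzymes charge the tRNA. Your enzyme adds to that baseline. The blank without analogue argues against ordinary readthrough or background fluorescence, but only a rise over a zero-enzyme reaction shows that your enzyme works.

A less likely possibility is that active engineered enzyme is still getting in, through carryover along the dilution series or contamination of a shared reagent. Check too that the lysate wasn't supplemented with it and that none of your plasmids encodes it.

To tell these apart, run a true zero with fresh reagents and enzyme storage buffer, set up before you open the synthetase tube. Test it with and without analogue, and with and without tRNA. Signal that needs both points to the lysate. If the signal disappears, repeat the curve with those clean reagents, changing tips at every dilution.

If the baseline is real, fit the curve with an offset and report the gain above it. That gain isn't the share your enzyme charged, since both routes draw on the same tRNA. Confirm incorporation in the zero-enzyme product with a DBCO dye and a gel, using wild-type GFP as the negative control, then by intact mass. You may be able to make clickable protein without adding synthetase. To characterize the enzyme alone, use an aminoacylation assay or another extract that tests blank without it. If your enzyme accepts O-propargyl-tyrosine, that may give a lower baseline, but give it its own zero-enzyme control.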